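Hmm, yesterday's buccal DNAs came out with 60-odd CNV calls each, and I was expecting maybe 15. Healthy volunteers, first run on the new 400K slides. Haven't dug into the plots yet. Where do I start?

Start with the derivative log ratio spread (DLRS) in the QC report, since my best bet is noise from degraded or impure buccal DNA. Below 0.2 is good, and above 0.3 will make small calls unreliable. Then open a few genome plots side by side.

If you see heavy scatter, run the DNA on a gel, check that 260/230 is near 2, and quantify by Qubit. Clean up dirty samples, and re-extract degraded ones or shorten any heat fragmentation. Rolling waves with broad, shallow calls suggest GC bias, so turn on GC correction and reanalyse.

If the plots look clean, check the calling settings. Assuming these are Agilent slides, try ADM-2 at 6, with at least three probes and an absolute mean log2 ratio of 0.25. If tiny calls dominate, keep those with probes near -1 or +0.58 before resorting to five probes or a higher threshold, since both also remove real small variants.

There may also be nothing wrong. If your expectation of 15 comes from a coarser array, a 400K will find more real variants, and 60 is plausible on a CNV-focused design. Those calls should be crisp and mostly appear in the Database of Genomic Variants. Calls shared by nearly everyone often reflect the reference DNA.

If it's still unclear, run a good blood or cell line DNA beside one buccal sample, using the same reference. If both are noisy, look at labelling, washing and ozone exposure.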